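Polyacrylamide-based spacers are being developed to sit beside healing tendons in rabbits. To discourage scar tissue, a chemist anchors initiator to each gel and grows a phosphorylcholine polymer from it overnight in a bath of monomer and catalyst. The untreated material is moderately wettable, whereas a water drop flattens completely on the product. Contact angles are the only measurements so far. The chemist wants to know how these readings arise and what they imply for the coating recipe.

Anchored initiators are scarce, so each has an enormous monomer supply. Layers can therefore reach micrometres, wetting perfectly while roughening the gel and provoking more fibrosis than bare material.

Add free initiator, and dissolved chains vastly outnumber anchored ones. Dividing consumed monomer among them gives

repeat units ≈ conversion × [monomer]/[free initiator].

Thus, use 500 mM monomer and 50 mM free initiator for about ten units. Expect nearly unchanged wetting, confirm grafting by surface phosphorus, and require profilometry showing no added roughness. The roughness explanation remains unproven and comes from mice, so compare capsules against bare spacers in rabbits.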